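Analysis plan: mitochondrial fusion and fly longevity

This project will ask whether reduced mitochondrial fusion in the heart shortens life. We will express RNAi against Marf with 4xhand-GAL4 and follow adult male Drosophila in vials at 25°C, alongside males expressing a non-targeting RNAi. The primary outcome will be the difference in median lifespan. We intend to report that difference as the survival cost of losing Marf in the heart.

A direct comparison of these two groups could assign to the heart deaths that depend on the wings. When 4xhand-GAL4 drives Stim or Orai knockdown, many adults have blistered or torn wings, and carrying them causes much of the early death in males. Removing the wings cuts that deficit by more than half. The likely reason for the damage is that the driver also acts in the wing hearts, which wings need in order to mature. Whether Marf knockdown does the same is unsettled, so we will treat it as a possibility to check.

1. We will inspect newly eclosed knockdown and control flies for blisters and tears before assigning cohorts.

2. If the wings are damaged, we will divide each genotype into winged and wingless cohorts, removing wings on the day of eclosion. Controls must be clipped too, so that any effect of surgery falls on both genotypes. If the wings are normal, clipping is probably unnecessary and we will use intact flies.

3. Each group will contain 20–30 males, housed at up to ten per vial at 25°C. We will score deaths and transfer survivors to fresh food every three days, collecting three independent survival curves.

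4. We will calculate each deficit as the control median minus the knockdown median, always within one driver and one wing treatment. A smaller deficit in wingless flies will indicate that wing-dependent deaths inflate the intact comparison.

5. Regardless of wing appearance, we will run the assay with tinC-GAL4 and its own controls. Neither normal wings nor a deficit that survives clipping establishes that the heart is responsible.

If clipping shrinks the gap, the wingless comparison will become our primary estimate. We will describe a lifespan cost as cardiac only when tinC-GAL4 knockdown also shortens life against its matched controls.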